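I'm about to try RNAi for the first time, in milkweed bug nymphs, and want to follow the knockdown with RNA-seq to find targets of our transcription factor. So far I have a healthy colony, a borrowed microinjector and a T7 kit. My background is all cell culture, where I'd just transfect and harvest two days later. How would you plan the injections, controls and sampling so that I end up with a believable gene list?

I would run a small pilot to find when the transcript drops, then sequence at the earliest point of strong knockdown. RNAi in Oncopeltus is systemic and usually works well, but late samples mostly reveal the consequences of altered development.

Make two non-overlapping dsRNAs of 300 to 500 bp, avoiding the conserved DNA-binding domain and checking for matches of about 19 bases or more to other genes. Prepare GFP dsRNA as your control. Transcribe from sequence-verified PCR products with T7 promoters at both ends, then DNase treat, purify, anneal and check on a gel.

Fourth or fifth instars are easiest, provided your factor is active then. Collect nymphs within 12 hours of moulting, immobilise them on ice or with CO2, and inject about 1 µl at 1 to 2 µg/µl between the ventral abdominal segments, off the midline. Pause before withdrawing to limit leakage. Practise with dyed buffer until around 90% survive.

For the pilot, inject about 25 per dsRNA and run qPCR on days 1, 2, 3 and 5, with primers outside the injected fragments so that you don't measure the dsRNA itself. Aim for at least 70% knockdown, and let some animals moult to check that both fragments give the same phenotype. If knockdown is weak or slow, raise the dose or inject an instar earlier.

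For sequencing, collect five replicates per dsRNA, each pooling the relevant tissue from three to five nymphs of one sex. The big difference from cell culture is staging, because hormone pulses within an instar can swamp your effect. Match time since moult and time of day, and include every treatment in each injection and extraction batch. Confirm knockdown, then sequence 20 to 30 million reads per library.

Analyse with batch in the model, and trust genes that change in the same direction with both dsRNAs. These will include indirect targets, so claiming direct regulation needs binding evidence such as CUT&RUN.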